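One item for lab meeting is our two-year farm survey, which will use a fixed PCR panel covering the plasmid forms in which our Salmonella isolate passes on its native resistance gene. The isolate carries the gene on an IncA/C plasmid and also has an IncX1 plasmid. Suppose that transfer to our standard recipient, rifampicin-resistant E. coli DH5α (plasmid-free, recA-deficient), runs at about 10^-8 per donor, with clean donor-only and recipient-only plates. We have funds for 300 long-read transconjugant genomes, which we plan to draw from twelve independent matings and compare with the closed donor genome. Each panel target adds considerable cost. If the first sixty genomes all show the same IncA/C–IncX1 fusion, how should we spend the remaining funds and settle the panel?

Sixty out of sixty sounds like a reason to stop. If they were independent, any other form would probably account for under 5% of transfers. Could they be siblings from one early event? At such a low frequency that is possible, but we have twelve independent matings, and provided the sixty span them, it cannot explain the agreement. Rifampicin-resistant donor mutants are no explanation either, given the clean plates and the genomes themselves.

So I would believe that the fusion dominates this cross. But what have all twelve matings shared? They used the same recipient, and we only see forms that can enter it, establish and grow under selection. DH5α has no resident plasmids to exclude, compete with or recombine with the incoming one, and without RecA it may preserve a fusion that would resolve elsewhere. Some labs find that the recipient changes which forms are recovered, though others do not. Another 240 genomes would mostly describe that same filter more precisely.

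You could object that the fusion forms in the donor, so the recipient should not matter. That covers its formation, but not its survival or later rearrangement. The low rate and the fusion together suggest that IncA/C is borrowing the IncX1 transfer machinery. In a farm strain, that cointegrate might resolve and leave the gene on either backbone, or a rarer IncX1 carrying only the resistance region might establish better. A panel aimed at the fusion junction would then read negative for two years while the gene spread. I cannot say those forms will appear, but I am fairly sure that changing the recipient is likelier to reveal them than sequencing deeper.

Let's stop sequencing DH5α at sixty and leave the panel open. We should spend the remainder on independent matings into a few marked, recombination-proficient E. coli and Salmonella strains representative of the farms, including some with resident plasmids, and spread the genomes across those crosses. Then we fix the panel as the resistance gene plus the fewest targets that distinguish the forms recovered. If the fusion is still all we find, the gene and one diagnostic junction will do.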